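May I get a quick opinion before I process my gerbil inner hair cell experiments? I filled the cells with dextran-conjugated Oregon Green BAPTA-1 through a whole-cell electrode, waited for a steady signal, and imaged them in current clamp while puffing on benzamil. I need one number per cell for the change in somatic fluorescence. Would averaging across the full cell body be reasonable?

Outline the full cell body, leaving out the electrode and bundle, and use that same outline throughout the recording. Subtract background, then divide mean fluorescence during benzamil by the mean just before the puff.

People restrict this measurement to the lower half after loading with AM esters, because organelles near the apex seem to accumulate dye that remains bright without transduction and masks the decline. Your dextran conjugate went directly into the cytosol and cannot diffuse into those compartments. You have no such reason to crop the cell, so your planned average is appropriate.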